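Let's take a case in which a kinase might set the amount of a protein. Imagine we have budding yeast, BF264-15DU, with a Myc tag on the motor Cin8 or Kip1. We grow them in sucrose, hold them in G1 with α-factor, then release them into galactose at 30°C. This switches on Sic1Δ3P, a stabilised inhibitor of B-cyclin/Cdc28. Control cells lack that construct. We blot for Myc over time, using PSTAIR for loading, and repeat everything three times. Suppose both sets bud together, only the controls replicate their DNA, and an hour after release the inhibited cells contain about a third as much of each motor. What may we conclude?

Simultaneous budding shows that both cultures left the α-factor block and passed Start, while the failure to replicate DNA shows that Sic1Δ3P inhibited B-cyclin/Cdc28 as intended. Both received galactose, so the sugar change cannot explain the difference. PSTAIR is a suitable loading reference because Sic1 inhibits Cdc28 without removing it.

The response could be peculiar to BF264-15DU, but that would require its regulation of both motors to differ substantially from that of other strains. This is core cell-cycle machinery, so background is more likely to alter the size of the effect than its existence.

A more relevant limit is that inhibiting the kinase also blocks later cell-cycle events. The whole threefold difference could therefore arise indirectly, through transcription or continued degradation. That leaves the mechanism open, but the dependence still holds.

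You may conclude that B-cyclin/Cdc28 activity is needed, directly or indirectly, for Cin8 and Kip1 to reach their normal levels after G1 release. Some motor is still present under inhibition. The blots do not show that Cdc28 phosphorylates or stabilises either protein; measuring mRNA and decay after a synthesis shut-off would distinguish reduced production from faster turnover.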